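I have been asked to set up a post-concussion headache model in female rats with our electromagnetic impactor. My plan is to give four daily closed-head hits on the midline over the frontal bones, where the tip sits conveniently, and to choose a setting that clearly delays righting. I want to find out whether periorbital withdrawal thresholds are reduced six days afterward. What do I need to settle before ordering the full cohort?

That frontal target lies ahead of bregma. In young male C57BL/6J mice on CHIMERA, hitting about 5 mm forward leaves day-six thresholds near sham, whereas hitting bregma lowers them, and righting is similarly delayed either way. I can't assume this transfers to female rats on our impactor, but I can't trust righting alone either. I'll pilot randomized sham, bregma and frontal groups at equal impact energy, ink the tip, test blind at baseline and day six, and put a confidence interval on the site difference. I'll keep the frontal target only if it lowers thresholds.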